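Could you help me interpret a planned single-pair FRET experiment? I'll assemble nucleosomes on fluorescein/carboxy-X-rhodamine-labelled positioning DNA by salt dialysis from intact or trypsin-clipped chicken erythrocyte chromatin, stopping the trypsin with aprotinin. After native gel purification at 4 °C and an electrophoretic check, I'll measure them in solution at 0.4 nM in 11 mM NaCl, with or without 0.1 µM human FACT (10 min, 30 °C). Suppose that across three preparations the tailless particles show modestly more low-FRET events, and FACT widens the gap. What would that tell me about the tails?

It would indicate that the histone tails help keep the labelled stretch of DNA wrapped and restrain its opening by FACT. Without them, nucleosomes open somewhat more often on their own and are more easily reorganised.

Low FRET means that the dyes have moved apart. The positively charged tails bind DNA and offset repulsion between its turns, which is poorly screened in 11 mM NaCl, so a modest shift on clipping makes sense. FACT binds histone surfaces that wrapped DNA normally covers, and looser wrapping gives it better access. The widening gap is the evidence that tailless particles respond more strongly, so compare the FACT-induced increase over each particle's own baseline within each preparation.

Could the gel have created the difference? It would have to damage one type preferentially or select a conformation that persists until measurement. Cold native electrophoresis is gentle, both types go through it, and your electrophoretic check would reveal appreciable free DNA or subnucleosomal particles. DNA also unwraps and rewraps within seconds or less, so the particles re-equilibrate in your buffer long before you observe them. Finally, the samples with and without FACT come from the same purified stock. Purification is therefore an unlikely explanation for a pattern repeated in three preparations.

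Because trypsin clips all four core histones, the stabilising role you would be seeing belongs to the tails collectively.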